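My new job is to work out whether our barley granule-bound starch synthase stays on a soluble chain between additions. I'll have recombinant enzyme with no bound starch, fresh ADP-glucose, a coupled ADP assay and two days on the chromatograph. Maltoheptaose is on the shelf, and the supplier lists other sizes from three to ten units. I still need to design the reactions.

Carried-over starch acting as a hidden primer would be the standard worry, but this preparation has none. What bothers me is that the substrate changes identity with every turnover. Whenever that happens, treating the whole family as one reactant can make a difference in speed look like a difference in mechanism.

If I just use the shelf bottle, DP7, and its product reacts faster, I'll count separate encounters as one and overestimate processivity. And DP7 is exactly the wrong length for barley. The enzyme looks distributive below it, accumulates it, and at DP8 becomes nearly three times faster and apparently processive. I couldn't have deduced that, as it has no known explanation.

So I'll order the series and measure initial rates on each length, including subsaturating concentrations for a distributive simulation. Then I'll run DP8 and DP3 side by side, each at 5 mM with 7.5 mM donor and 1 mg/mL enzyme. DP8 needs dense sampling early in its first hour, and DP3 about six hours. I'll compare both with the simulation at equal glucose incorporation, and check whether multiple additions to DP8 persist as conversion approaches zero.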